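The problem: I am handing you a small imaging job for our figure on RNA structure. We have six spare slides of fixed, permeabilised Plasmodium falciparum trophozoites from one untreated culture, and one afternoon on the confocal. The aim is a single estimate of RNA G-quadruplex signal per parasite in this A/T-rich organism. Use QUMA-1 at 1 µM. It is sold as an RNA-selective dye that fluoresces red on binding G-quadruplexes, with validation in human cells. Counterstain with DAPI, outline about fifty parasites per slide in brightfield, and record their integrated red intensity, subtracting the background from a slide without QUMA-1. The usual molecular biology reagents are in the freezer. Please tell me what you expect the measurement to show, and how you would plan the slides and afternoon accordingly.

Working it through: I expect we will see red parasites, but let's work out what that would mean. The estimate depends on QUMA-1 being as selective here as in human cells, and the slide without dye cannot test that, because it only shows what glows when the dye is absent.

Suppose the selectivity fails. As I understand it, this is a cationic dye that brightens when binding restricts its motion. An A/T-rich organism should offer relatively few quadruplexes, while a trophozoite is packed with ribosomes and is starting to replicate DNA whose narrow minor grooves suit many cationic dyes. Weak binding to those abundant targets could outweigh strong binding to rare ones. Against that, G-rich transcripts do exist, and two-quartet structures need only short G runs. Still, I think a substantial off-target contribution is at least as likely as a clean signal.

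Could haemozoin fool us instead? Its reflected light should also appear without dye, and we can see the pigment in brightfield, so that worries me less. Differences in parasite size will broaden the distribution, but fifty cells per slide should give a reasonable mean. Counting more cells would do nothing for the binding problem, so the slides are better spent on nucleases from the freezer.

I would give two slides a mock digestion, two RNase A plus T1 if we have it, and one DNase I, then stain those five with QUMA-1. The sixth remains the blank, and all get DAPI. Allow an hour for digestion at 37 °C, then stain and image at identical settings, scoring as you proposed. Loss of nuclear DAPI will show that the DNase worked.

If RNase removes most of the red and DNase does not, we have an RNA-dependent signal, although ribosomal binding remains possible. If the red survives RNase, we cannot assign it to RNA, even though protected quadruplexes might contribute.

So my prediction, held with modest confidence, is measurable fluorescence that overstates RNA quadruplex content. I would run the digestions and report only the RNase-sensitive difference, labelled as RNA-dependent QUMA-1 signal.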